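Variants carried by more than 75% of a population are often dropped before geneticists estimate adaptation. Without recombination, however, these can include mildly harmful mutations dragged upward by beneficial neighbours. Dropping them removes the evidence of hitchhiking, and adaptation is overstated.

Ocean ecologists make a physical cut when they gather microbes on a sterilising filter. The tiniest cells often pass through and are underrepresented in the census. The mechanisms differ, but each selection excludes something that the answer depends on.

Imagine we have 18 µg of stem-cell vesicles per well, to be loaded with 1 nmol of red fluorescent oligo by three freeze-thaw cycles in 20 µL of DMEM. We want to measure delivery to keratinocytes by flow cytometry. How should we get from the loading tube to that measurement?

Most of the oligo will probably stay free, which invites a purification, and purifications can exclude wanted material too. An ultracentrifuge would set our cutoff, with anything unrecovered vanishing like the smallest plankton. Here the error runs downward, so we might reject a functioning carrier.

The size of the loss is a fact about vesicles that neither analogy supplies. In preps this small, one spin can cost virtually all their oligo signal, probably because the vesicles are poorly recovered. Without proof of recovery, skip it. Transfer the entire mixture to cells in 250 µL total, incubate for four hours, wash the cells, and measure the excess fluorescence over wells given 4 µM oligo alone.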